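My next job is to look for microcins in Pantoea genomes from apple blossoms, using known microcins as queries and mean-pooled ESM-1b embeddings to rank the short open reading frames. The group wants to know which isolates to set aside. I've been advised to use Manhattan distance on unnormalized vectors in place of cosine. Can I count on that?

For Pantoea, I can't until I've tested it. In whole E. coli genomes it retrieves roughly nine targets in ten, whereas cosine can miss one with every other microcin as query. Even there, labs' results differ. I'll add known microcins to a full Pantoea genome's reading frames, exclude self-matches, and rank by Manhattan (summed absolute differences), Euclidean and cosine distance, leaving the vectors unscaled. I'll use whichever reliably puts them in the top five. If none does, I'll examine my extraction and embeddings and set no isolate aside.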